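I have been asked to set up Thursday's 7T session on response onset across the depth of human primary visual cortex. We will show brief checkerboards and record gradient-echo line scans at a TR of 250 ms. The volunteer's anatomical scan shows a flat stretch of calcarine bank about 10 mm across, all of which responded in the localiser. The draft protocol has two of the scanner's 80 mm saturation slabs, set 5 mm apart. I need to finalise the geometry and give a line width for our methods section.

My first instinct is to keep the slabs where they are and write down 5 mm, but that only describes the console drawing. A slab's transition width scales roughly with its thickness divided by the pulse's time-bandwidth product. Slabs this thick can leave signal well inside their displayed edges, making the line several times too wide. Without phase encoding, I would be adding the neighbouring folds into my depth profile.

I can't borrow another lab's setting either. Some set-ups give roughly 7–9 mm with a +4 mm gap, while others need overlapping slabs to get there, and the reasons aren't established. I will measure ours.

1. I'll put the slab centres at ±(T + G)/2, with thickness T and signed gap G. Starting at G = +6 mm, just above the draft value, gives ±43 mm.
2. I'll acquire phase-encoded images with the functional timing, including an unsaturated reference, and step G downward. I'll continue into negative gaps, meaning overlap, only while enough centre signal remains.
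3. At each setting, I'll average about ten cross-line profiles and measure the full width at half maximum (FWHM) and the centre signal relative to the reference.
4. I'll calculate leakage as outside signal divided by total signal, against both the FWHM and our intended 5 mm. Using only the FWHM would flatter a broad line.
5. I'll fix the narrowest setting with adequate temporal SNR and put its measured width in the methods.

I should expect about 6–9 mm, which suits this flat, broadly active patch. Forcing it towards 4 mm would saturate much of the line itself. If we ever need that width, someone will have to program two thin, sharp inner bands plus two thick outer ones.

On Thursday, and in every later session, I'll check a saturated, phase-encoded image for width, centring and residual fat.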